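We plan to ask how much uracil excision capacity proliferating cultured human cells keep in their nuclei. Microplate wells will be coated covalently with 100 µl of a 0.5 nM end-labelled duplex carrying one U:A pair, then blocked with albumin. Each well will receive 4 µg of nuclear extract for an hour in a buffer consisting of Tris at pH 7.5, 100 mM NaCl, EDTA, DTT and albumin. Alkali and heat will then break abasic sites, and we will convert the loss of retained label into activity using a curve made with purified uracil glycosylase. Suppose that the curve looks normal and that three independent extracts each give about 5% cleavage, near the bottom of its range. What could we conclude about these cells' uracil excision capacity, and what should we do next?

It is tempting to read 5% as low capacity, but I would expect proliferating cells to contain plenty of nuclear UNG2. Three extracts show reproducibility, and the curve shows that purified enzyme works, but neither shows that enzyme works equally well in extract.

Could the chemistry be failing? UNG needs no magnesium, so EDTA is harmless, and alkali replaces the endonuclease step. EDTA and the absence of added nucleotides also make completed repair implausible. Nucleases would increase label loss, and the normal curve shows that the tethered U:A pair is usable.

What else reaches the DNA, though? Each well holds at most 100 µl × 0.5 nM = 50 fmol of duplex. Taking an average protein as 50 kDa, the extract supplies 4 µg ÷ 50,000 g/mol = 80 pmol. If just 1% binds DNA, that is 80 pmol × 0.01 = 800 fmol, well above the substrate. Ku and other DNA-binding proteins could therefore cover the duplex and exclude the glycosylase. The buffer has no competitor DNA, albumin will not substitute for it, and the purified standard faces no such competition.

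UNG2 could also have leaked out during nuclear isolation, but I cannot judge that until I know the assay can detect it in extract.

For now I would conclude only that apparent activity is low under these conditions. Next I would run an extract dilution series with and without excess unlabelled, uracil-free duplex, titrating this competitor because too much can also slow UNG. As one precaution, I would add a midrange amount of purified enzyme to parallel wells, and quantify capacity only where that addition is fully recovered and activity scales with extract.

I expect competitor to raise cleavage, with moderate confidence, since masking is still an inference. I am much surer that the present 5% cannot establish that these nuclei have little capacity.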